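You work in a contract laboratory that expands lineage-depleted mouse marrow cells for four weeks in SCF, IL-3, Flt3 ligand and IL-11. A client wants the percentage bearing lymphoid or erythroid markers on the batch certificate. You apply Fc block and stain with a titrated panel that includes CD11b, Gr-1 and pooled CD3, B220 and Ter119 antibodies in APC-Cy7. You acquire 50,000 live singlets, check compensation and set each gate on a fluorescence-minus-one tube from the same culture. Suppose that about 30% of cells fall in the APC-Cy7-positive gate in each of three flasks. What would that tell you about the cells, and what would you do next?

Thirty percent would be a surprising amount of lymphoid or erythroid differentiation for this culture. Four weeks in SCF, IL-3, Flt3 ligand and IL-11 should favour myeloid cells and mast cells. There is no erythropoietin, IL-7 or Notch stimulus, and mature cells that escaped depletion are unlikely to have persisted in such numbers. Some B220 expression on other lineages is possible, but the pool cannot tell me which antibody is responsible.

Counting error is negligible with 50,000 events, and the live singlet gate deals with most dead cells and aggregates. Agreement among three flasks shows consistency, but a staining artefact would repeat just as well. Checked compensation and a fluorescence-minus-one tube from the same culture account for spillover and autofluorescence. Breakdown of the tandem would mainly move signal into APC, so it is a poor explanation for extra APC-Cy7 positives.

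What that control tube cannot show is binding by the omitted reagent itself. Nothing so far establishes that the antibodies have found their antigens, only that adding them makes some cells brighter. Which cells here might hold an antibody regardless of its specificity? Four weeks of SCF and IL-3 is essentially how one grows mast cells, so they could easily supply the whole population. My panel was titrated, but that does not prove specificity on them, and Fc block covers only one way of sticking.

I could not predict their stickiness from the cytokines alone. There is limited experimental evidence from such cultures that mast cells bind staining antibodies nonspecifically, apparently through their granules, giving a dim smear that heparin can reduce. Replacing the lineage antibodies with matched isotypes would reveal it directly, because the smear should remain.

I would read the 30% as probable mast cell background and would not certify it. I would restain all three flasks, set the gate on matched APC-Cy7 isotypes in the otherwise complete panel, and report what exceeds it. Fresh marrow would check that real positives still clear the new gate.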